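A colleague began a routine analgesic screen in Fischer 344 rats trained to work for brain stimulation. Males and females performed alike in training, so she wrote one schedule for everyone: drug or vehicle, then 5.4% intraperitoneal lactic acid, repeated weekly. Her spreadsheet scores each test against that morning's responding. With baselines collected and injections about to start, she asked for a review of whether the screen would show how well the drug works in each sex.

Scores in this assay reflect both how strongly acid depresses responding and how much the drug restores. Equal baselines guarantee neither. Females of this strain may need only 1.8% to lose as much maximal rate as males lose at 5.4%. The higher concentration can almost abolish their responding, without recovery two weeks later, and scoring against each morning would conceal that decline. A shared low concentration could flatter the drug in males.

She should revise the schedule before injecting. First, pilot ascending concentrations at 1 ml/kg in a few rats of each sex, avoiding 5.4% in females. Subtract maximal rate after injection from maximal rate before, and pick concentrations giving similar, partial losses. Require a return to the original baseline before each retest. Then counterbalance treatments, include ketoprofen as a positive control, and analyze each sex separately with its concentration stated.

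Support for the threefold ratio is limited, the lasting depression is poorly characterized, and reports from other groups are mixed. Her pilot must check what holds in her colony.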